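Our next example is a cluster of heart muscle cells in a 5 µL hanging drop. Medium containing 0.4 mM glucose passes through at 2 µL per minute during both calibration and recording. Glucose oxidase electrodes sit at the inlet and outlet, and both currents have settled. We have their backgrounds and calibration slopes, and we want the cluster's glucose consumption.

Remember that these electrodes actually detect hydrogen peroxide. In a tiny drop with the pump off, peroxide can build up and conceal falling glucose. You would then check with an enzyme-free electrode and cell-free drops, and model the peroxide if it mattered.

Here, however, medium moves throughout the measurement, sweeping peroxide away just as it did during calibration. So use the ordinary calculation. Subtract each background, divide by the corresponding slope, and multiply the inlet-minus-outlet concentration by the flow rate. Micromolar times microliters per minute gives picomoles per minute.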